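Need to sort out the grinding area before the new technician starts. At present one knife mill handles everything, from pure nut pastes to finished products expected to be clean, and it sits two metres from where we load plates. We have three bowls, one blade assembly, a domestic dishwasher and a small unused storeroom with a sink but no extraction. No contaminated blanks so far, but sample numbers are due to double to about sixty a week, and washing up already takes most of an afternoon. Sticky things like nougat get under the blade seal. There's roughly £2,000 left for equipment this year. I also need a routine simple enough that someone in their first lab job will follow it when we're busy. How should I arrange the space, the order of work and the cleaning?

Move grinding into the storeroom, and keep nut pastes out of the mill altogether. Smooth pastes only need stirring in disposable pots, on a separate tray, after the clean samples are sealed away.

I'd spend the money on two more blade assemblies, ideally with removable seals, and a small blender with several jars for high-allergen samples. Get blade quotes first, then use any remainder for bowls. Without extraction, let dust settle for a minute before opening lids, and wet-wipe surfaces.

Put this routine on the wall:

- Sort samples into expected clean, unknown and known allergen, and work in that order with colour-coded equipment.
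- Freeze nougat and pulse briefly, or crush it double-bagged, so it stays out of the seal.
- Use a clean bowl, lid and blade for every sample, and log which ones.
- Soak parts immediately in warm detergent, brush around the seal, then run the dishwasher. Hand-wash high-allergen equipment separately.
- Change gloves between samples and coats on leaving. Only capped tubes go to the plate bench.

About twelve samples daily will spread the washing. Grind a known negative, such as rice, at the end of each session and test it with the batch. If it's positive, strip the seal, reclean and retest that session's positives from unground material, so always keep some back.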